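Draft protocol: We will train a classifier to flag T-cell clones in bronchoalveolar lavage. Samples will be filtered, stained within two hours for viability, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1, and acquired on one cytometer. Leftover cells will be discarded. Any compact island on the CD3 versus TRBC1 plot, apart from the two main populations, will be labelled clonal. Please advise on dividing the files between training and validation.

Comments: The split can only be as good as the labels, and these rest on unusual intensity in a stain for one of two alternatives. That cannot show whether the cells all belong to one class. When both sets inherit the same mistaken definition, a model is rewarded for learning the mistake.

Many of your islands are likely to be TRBC1-dim. In routine diagnostic cytometry, these are a frequent artefact of unknown origin, found in benign specimens as well as malignant ones. Lavage should be suspected of the same until checked. Your classifier could score excellently while flagging reactive samples as clonal.

A dim island is not enough to earn a clonal label, so revise the protocol as follows.

1. Include TRBC2 alongside TRBC1, and confirm on benign lavage that T cells resolve into two populations.
2. Exclude γδ cells and draw candidate gates from the other markers, requiring at least 200 events.
3. Label a population restricted at a TRBC2:TRBC1 ratio below 0.18 or above 5.7, once those limits are verified locally.
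4. Save leftover cells for gene rearrangement testing of unresolved cases.
5. Divide the resolved files by patient. Mark dim subsets assessed only with TRBC1 as indeterminate, and use them as neither positive nor negative examples.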